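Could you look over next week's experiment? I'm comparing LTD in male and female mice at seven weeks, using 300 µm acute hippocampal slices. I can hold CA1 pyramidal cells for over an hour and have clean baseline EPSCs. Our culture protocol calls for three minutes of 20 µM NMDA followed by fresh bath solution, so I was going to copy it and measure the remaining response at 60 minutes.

I would add one step. As NMDA delivery stops, bring in 100 µM APV from a primed line for five minutes, then wash. Make your ACSF with 1.3 mM magnesium and 1 mM ascorbate. LTD should still develop.

Simple washing can work in cultures, but in slices this age it can leave neurons irreversibly depolarized, probably because agonist lingers. You might then compare only resilient cells from each sex.

Run APV-only controls for both sexes. The benefit hasn't been measured, so pilot this and count failed recoveries in every group.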